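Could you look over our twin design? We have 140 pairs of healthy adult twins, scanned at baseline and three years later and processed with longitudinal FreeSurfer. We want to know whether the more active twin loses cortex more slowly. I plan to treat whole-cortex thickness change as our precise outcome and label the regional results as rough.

That label would overstate the mean's advantage. Averaging removes real differences in thinning about as much as error, leaving reliability near or slightly above a typical region's.

For each measure, estimate slope variance S from adults with four or more scans spanning over four years. Estimate E as half the variance of separate-day rescan differences, using percentage units throughout. Your three-year interval gives reliability S/(S + E/4.5). Repeat with several cohorts, because rankings are unstable. If twins share their thinning rates, within-pair differences will be less reliable still.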